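# Check the oxidase entry when identifying non-fermenters

When biochemical identification software takes a separately entered oxidase result, that one entry can change the species reported. With MicroScan Gram-negative panels, a positive entry can make *Stenotrophomonas maltophilia* come out as another non-fermenter. Some isolates of this species read positive with OxiSticks and negative on retesting with Bactident. If you trust the first reading, you may accept the wrong name or blame the panel.

## Why it happens

The identification changes because oxidase is part of the biotype code. Changing the entry to negative restores these misidentified isolates to *S. maltophilia* at high probability.

The conflicting readings probably reflect a difference between the products, although lot, culture condition or reading technique can also differ between a test and its retest. Running both products side by side separates a kit difference from a one-off error.

## What to do

When an oxidase-positive isolate could be *S. maltophilia*:

1. Derive the biotype from the same well results with oxidase positive, then negative, and look up both in LabPro or the Biotype Lookup Tool. A changed species shows that the entry matters, but not which entry is right.
2. Test one fresh culture with both the original product and a second one, such as Bactident after OxiSticks. Read them blind, at their specified times, alongside controls.
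3. Interpret the pair. Two negatives point to the first test's conditions. Repeatable disagreement points to the product or lot. Two positives suggest a real reaction or a shared culture effect.
4. If both read negative, use the oxidase-negative biotype, taking 85% or more as high probability. If only one does, treat that biotype's name as provisional, as wrong names can also score highly. In that case, or if both read positive, confirm the identity another way. Record both readings, and never choose the entry to fit an expected name.

## How far it reaches

This applies to *S. maltophilia* grown on sheep blood agar and identified with LabPro 4.43. Check first with other media, brands and databases. Before switching products for all isolates, check that the replacement detects weak true positives such as *Burkholderia cepacia*.

## When one test is enough

With these panels, OxiSticks alone serve well for Enterobacterales and *Pseudomonas aeruginosa*. An *S. maltophilia* isolate that already reads negative needs no second product, and methods without an oxidase entry, such as MALDI-TOF, are unaffected.

When a positive entry decides between *S. maltophilia* and another non-fermenter, retest with both products before accepting the name.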